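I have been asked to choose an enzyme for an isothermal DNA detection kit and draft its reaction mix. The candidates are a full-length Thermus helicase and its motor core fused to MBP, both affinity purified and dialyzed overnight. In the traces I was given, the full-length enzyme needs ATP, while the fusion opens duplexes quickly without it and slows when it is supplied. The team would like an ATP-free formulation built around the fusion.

A motor core can apparently come through purification and a night of dialysis holding enough nucleotide to drive unwinding. If ours has, an ATP-free kit could fail with the first cleaner batch. The full-length result cannot reassure me, since constructs may retain different amounts, and neither speed nor slowing by ATP settles it.

I will first read A260/A280 on both stocks, blanked with their dialysis buffer. About 0.6 is clean, while about 1 points to nucleotide or nucleic acid. Then I will dialyze some fusion against fresh buffer until the ratio settles near 0.6, testing for nucleic acid if it will not fall, and confirm by SDS-PAGE that the protein is intact.

The deciding experiment is old versus redialyzed fusion, at matched concentration, each with and without ATP. If it now needs ATP, the kit gets ATP. If it fails both ways, I have probably damaged it. If it still works alone, I will examine nucleases and passive melting.

The evidence for such retention is slim and indirect, so the recipe waits on my own test.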